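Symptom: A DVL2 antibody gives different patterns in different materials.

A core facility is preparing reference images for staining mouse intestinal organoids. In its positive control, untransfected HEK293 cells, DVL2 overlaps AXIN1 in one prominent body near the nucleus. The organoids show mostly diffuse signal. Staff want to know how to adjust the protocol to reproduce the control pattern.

Likely cause: The control may be misleading. Adenoviral E1B-55k in HEK293 traps endogenous DVL2, AXIN1, APC and tankyrase, generally in one 1–4 µm aggregate, without overexpression. Diffuse organoid staining may be correct.

Remedy: Test the control before changing the protocol, since these bodies vary between labs and perinuclear position proves nothing alone. Co-stain E1B-55k, fill its outline in 3D, and score overlapping signal separately. Check for dispersal with two E1B-55k siRNAs against a control. Take reference images from cells lacking E1B-55k, confirming antibody specificity there.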